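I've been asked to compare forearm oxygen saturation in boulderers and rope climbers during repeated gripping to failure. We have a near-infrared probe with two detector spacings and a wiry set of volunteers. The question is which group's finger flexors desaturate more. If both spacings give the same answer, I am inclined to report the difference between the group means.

Matching spacings could share a bias, though. In lean cyclists' rectus femoris, spacings agree while people with thicker fat show smaller falls. That pattern isn't established for forearms, so I'll check it here. I need caliper measurements at everyone's probe site, then a plot of baseline-to-failure fall against thickness, within sex and similar fitness where possible. Only a tightly estimated flat slope would reassure me. If it slopes down, I'll first try matching the groups on thickness and see what difference remains. Skinfolds go into the protocol today.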